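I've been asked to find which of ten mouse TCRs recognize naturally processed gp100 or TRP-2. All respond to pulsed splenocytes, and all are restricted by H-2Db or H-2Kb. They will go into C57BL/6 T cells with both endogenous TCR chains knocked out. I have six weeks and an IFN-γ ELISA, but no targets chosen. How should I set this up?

Chain mispairing is the obvious worry, but the knockout leaves no endogenous partners.

The open choice is what will stand for "naturally processed". Any one line offers just one antigen level and one set of processing machinery, and may underdisplay an epitope that other cells present adequately. If I simply took B16 melanoma, I might mistake its limitations for useless receptors. I don't know that it would happen here. But a human TCR against HBV S172 can ignore HepG2.2.15 and still kill a related line with more envelope, for reasons that remain unsettled.

So I'll vary both amount and background at the outset: B16, B16 overexpressing each full-length antigen, and MC38 transfected with each. I'll confirm surface MHC and include antigen-negative versions of both backgrounds. For every epitope, I'll list the targets that specifically activate at least one TCR, and count failures only on those. If that list is empty, I'll raise expression and try another background before discarding anything.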